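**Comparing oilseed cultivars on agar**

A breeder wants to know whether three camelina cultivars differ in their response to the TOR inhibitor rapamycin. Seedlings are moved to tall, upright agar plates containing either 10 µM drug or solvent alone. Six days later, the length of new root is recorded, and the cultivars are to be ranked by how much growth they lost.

Such totals can understate sensitivity by mixing inhibited days with recovered ones. Limited evidence from Arabidopsis indicates that rapamycin's effect on agar can vanish within two days, possibly through precipitation, so check the timing in camelina.

Mark root tips at transfer and every 24 hours. For each cultivar and day, calculate R = mean new growth on drug / mean new growth on solvent, and plot it. If R climbs towards 1, rank all cultivars over the same early interval, while the drug still acts. If R holds steady, totals are adequate.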